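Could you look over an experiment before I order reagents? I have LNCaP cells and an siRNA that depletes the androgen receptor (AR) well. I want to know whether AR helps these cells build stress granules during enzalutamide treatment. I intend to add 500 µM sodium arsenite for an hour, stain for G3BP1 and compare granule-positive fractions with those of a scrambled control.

Bring the arsenite down to about 20 µM. That dose should induce no granules alone, but enzalutamide sensitizes AR-positive cells to it. Above roughly 100 µM, AR's contribution disappears, probably because severe stress overrides a supporting factor, so your design risks a false negative.

Pretreat for 24 hours with 10 µM enzalutamide or vehicle. In scrambled-control cells, try 0, 10, 20, 50 and 100 µM arsenite for 60 minutes. Keep the lowest dose that gives clear granules with enzalutamide while each agent alone stays at background.

Then compare knockdown with control under that combination, fixing parallel wells at 30, 60 and 75 minutes. Expect knockdown cells to trail at the first two times and catch up around the third. Call that delayed assembly, since it does not show that AR is essential.

These numbers rest on narrow evidence, so adjust the times to your controls and confirm with a second siRNA. Check that G3BP1 and other granule proteins are unchanged, and save 500 µM for showing that both groups can form granules.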